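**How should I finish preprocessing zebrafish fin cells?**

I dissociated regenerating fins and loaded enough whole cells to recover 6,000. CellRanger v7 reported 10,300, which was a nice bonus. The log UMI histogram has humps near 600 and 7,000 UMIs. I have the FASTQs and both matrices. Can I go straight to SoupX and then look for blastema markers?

**Best answer:** Fix the calls first. Your bonus is probably empty droplets or damaged cells, which can inflate SoupX's contamination estimate severalfold and make it subtract real expression.

Rerun with `--force-cells=7200`, about 20% above expected recovery. Some of the low hump should remain, showing that you have reached past the good cells. If it disappears, raise the number. Then remove barcodes below this library's trough, unless they have distinctive markers of their own. Recluster, run SoupX with the complete raw matrix, and confirm that nearby caps give similar estimates before correcting.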